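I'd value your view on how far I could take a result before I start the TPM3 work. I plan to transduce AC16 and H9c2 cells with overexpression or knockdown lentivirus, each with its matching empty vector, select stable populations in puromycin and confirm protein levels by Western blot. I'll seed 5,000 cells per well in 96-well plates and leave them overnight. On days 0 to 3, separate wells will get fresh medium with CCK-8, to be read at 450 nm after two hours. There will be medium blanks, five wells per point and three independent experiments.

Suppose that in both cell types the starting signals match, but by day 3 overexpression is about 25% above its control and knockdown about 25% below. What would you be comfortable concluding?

By the time your cells reach the plate, they have been through viral entry, integration and puromycin selection, any of which could alter growth. Their matching controls have been through the same, though, and the acute stress should have passed in established populations. Pools also average over many integration sites. Unless selection leaves very few survivors, insertion effects are most unlikely to produce opposite 25% shifts that follow TPM3 in two cell lines.

After seeding, the cells attach overnight and resume dividing. Matching starting signals argue against unequal seeding or attachment. With a doubling time of roughly one to two days, they could reach a few tens of thousands per well by day 3, so AC16 in particular may become crowded. That would tend to restrain the faster population and shrink the gap. A look at the wells and the day 2 readings will show whether it matters.

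For the last two hours, the cells sit in fresh medium and reduce the CCK-8 dye, giving a signal that depends on both their number and their reducing activity. A tropomyosin could affect cell size or metabolism, but to explain the whole result, activity per cell would have to match at day 0 and then diverge by a quarter in each direction. Since TPM3 was already stably altered at seeding, a difference in cell number is more likely.

With the blots confirming the changes, I would be comfortable concluding that TPM3 promotes the expansion of viable AC16 and H9c2 populations under these conditions, as measured by CCK-8. Increased proliferation is a reasonable interpretation, although distinguishing faster division from better survival would take EdU labelling and a death marker. I would not call it a 25% change in division rate, since the difference accumulates over three days, or extend it to adult cardiomyocytes, which rarely divide.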